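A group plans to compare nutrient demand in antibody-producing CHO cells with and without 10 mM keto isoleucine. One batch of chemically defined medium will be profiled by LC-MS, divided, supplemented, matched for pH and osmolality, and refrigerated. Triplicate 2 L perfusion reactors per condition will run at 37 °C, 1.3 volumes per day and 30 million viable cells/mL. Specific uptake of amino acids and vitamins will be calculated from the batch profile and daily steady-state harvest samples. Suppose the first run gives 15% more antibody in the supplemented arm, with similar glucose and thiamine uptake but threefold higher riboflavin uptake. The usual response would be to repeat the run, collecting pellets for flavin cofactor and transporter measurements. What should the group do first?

What we are calling uptake is the riboflavin in the original batch minus that in the harvest, scaled by flow and cell density. Anything that removes riboflavin between those measurements gets credited to the cells, and the batch was profiled before supplementation, storage and warming.

An error in cell counts or perfusion rate would shift glucose and thiamine too, so we can drop that. Both arms share one batch, with matched pH and osmolality, which removes those differences. Greater flavin demand is possible, although 15% more antibody with unchanged glucose use gives us little reason to expect a tripling.

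Chemical loss is harder to exclude. Riboflavin is light sensitive, and excited flavins can react with alpha-keto acids such as keto isoleucine. The supplement might therefore accelerate its loss in the bottle, feed line or reactor, and we have no stated light protection. Normal thiamine uptake does not reassure us, because its chemistry is different. The supplement could also suppress riboflavin's LC-MS signal, although that would require something to elute with it. Either effect could recur faithfully in a repeat run, and pellets would not tell us how much riboflavin had reached the cells.

I am confident that the calculation does not yet establish uptake, while loss in the medium remains a risk to be tested. We should first run both media without cells, reproducing the refrigeration, lighting and feed hold, followed by 37 °C for the mean residence time of about 18 hours. We should measure riboflavin at the start and after each stage, using amber sample vials and a labeled internal standard. If the supplemented medium loses enough extra riboflavin to explain the gap, we correct the handling and the uptake estimate, and only if a substantial gap remains do we repeat the run for pellets.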